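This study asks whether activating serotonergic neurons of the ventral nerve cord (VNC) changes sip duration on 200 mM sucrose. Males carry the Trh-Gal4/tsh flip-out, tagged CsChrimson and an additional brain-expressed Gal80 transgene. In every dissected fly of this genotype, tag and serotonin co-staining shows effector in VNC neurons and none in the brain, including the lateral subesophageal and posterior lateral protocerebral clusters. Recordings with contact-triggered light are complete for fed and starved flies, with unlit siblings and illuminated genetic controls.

We will interpret effects of activation as arising from the labeled VNC neurons. That reading would be unsafe with the unmodified flip-out, which can leave effector in the two named brain clusters, including cells positioned like sugar-responsive neurons. Staining of our experimental genotype shows that this expression is absent, so the standard analysis will proceed without further localization experiments.

The fly will be the unit of analysis. We will summarize its sip durations and inter-sip intervals separately, then compare activated animals with each control within each hunger state. Approximately normal outcomes will be reported as Cohen's d, calculated as (test mean − control mean) / pooled standard deviation. Other outcomes will be reported as Cliff's delta, the probability that a test value exceeds a control value minus the reverse probability. All estimates will carry 95% confidence intervals.

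A consistent difference from both kinds of control will be reported as an effect of VNC serotonergic activation in males eating sucrose, specifying the hunger state in which it occurs.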